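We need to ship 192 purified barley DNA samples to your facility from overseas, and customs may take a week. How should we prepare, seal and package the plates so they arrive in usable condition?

Purified DNA tolerates a week at ambient temperature, so the main risks are leaks and evaporation. I would ship it in buffer in tightly sealed plates, without dry ice, which is likely to run out in customs.

1. Confirm the required quantity and any empty control wells before plating. Typically, 30 to 50 µl at 20 to 50 ng/µl, measured by fluorescence, is enough. Use 10 mM Tris, pH 8, with 0.1 mM EDTA, and keep a backup aliquot.
2. Use rigid, full-skirted PCR plates, labeled on the skirt.
3. Close them with heat-sealed foil or matching strip caps, since adhesive film can lift in transit. Test the seal on a plate of water first.
4. Spin down, sandwich each plate between stiff cardboard, bag it separately and pad it firmly in a sturdy box.
5. Enclose a plate map and a customs invoice describing purified, noninfectious Hordeum vulgare DNA for research, containing no seeds or viable material. Check permit requirements beforehand, especially for transgenic lines.
6. Dispatch on a Monday, and email the map and tracking number.

If long delays or high heat are likely, dry the DNA in a vacuum concentrator and state the original volumes. For long-read sequencing, keep it liquid and use a refrigerated courier, because drying can damage very long molecules.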